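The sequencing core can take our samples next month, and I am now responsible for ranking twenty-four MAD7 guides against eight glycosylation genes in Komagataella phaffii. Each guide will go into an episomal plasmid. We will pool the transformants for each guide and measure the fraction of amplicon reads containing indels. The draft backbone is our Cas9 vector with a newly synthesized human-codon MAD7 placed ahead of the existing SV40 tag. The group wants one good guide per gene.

A quick run with this backbone could label nearly every guide a failure when the fault lies in the nuclease cassette they share. SV40 works for Cas9 in this host but usually leaves MAD7 barely effective, and deeper sequencing would only measure that weakness more precisely.

I will remove SV40 and join full-length MAD7, without its stop codon, to the K. phaffii Set7 nuclear localization signal and a stop. Equally important is the DNA encoding MAD7. Different human optimizations with this signal can vary about fourfold in editing, so I will order a validated one base for base. Failing that, I will compare several or use the developer's E. coli-optimized gene with Set7. Yeast codons are no safe shortcut, as they can fail completely with Set7.

Because these preferences come from one locus and vector, I will first target GUT1, score 40–70 random colonies for poor glycerol growth, and sequence several. Only a working cassette goes into the panel. Even then, some genes may need more than three guides.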